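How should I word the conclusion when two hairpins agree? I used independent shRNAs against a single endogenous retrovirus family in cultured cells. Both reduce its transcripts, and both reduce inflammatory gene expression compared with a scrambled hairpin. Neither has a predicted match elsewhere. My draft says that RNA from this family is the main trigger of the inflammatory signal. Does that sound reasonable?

Your two hairpins make accidental silencing less likely, but "main trigger" goes beyond your data. Families unrelated to the target can decline during a knockdown. They may do so because their promoters respond to the very inflammatory signaling you reduced, in which case every effective hairpin would lower them. How often this happens is unknown, and the mechanism has not been established.

Before settling the sentence, select around five additional families by their expression or inducibility in your cultures. Do not restrict yourself to close relatives. Use qPCR primers that cover conserved parts of each family without amplifying your target, and include reactions lacking reverse transcriptase, since genomic copies also amplify. Examine the hairpins individually, at baseline and under any stimulus you use. Express each result as 2^(−ΔΔCt), relative to reference genes and the scrambled control.

If additional families decrease, write, "Targeting this family lowered several endogenous retrovirus families and reduced inflammatory gene expression." If their confidence intervals exclude a meaningful reduction, write, "The knockdown was specific among the families examined." Wide intervals leave the question unresolved.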